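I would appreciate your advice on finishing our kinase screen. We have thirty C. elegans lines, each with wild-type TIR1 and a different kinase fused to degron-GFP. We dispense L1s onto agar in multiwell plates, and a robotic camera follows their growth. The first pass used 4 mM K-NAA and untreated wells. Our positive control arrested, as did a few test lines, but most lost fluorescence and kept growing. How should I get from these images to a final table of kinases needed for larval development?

Growth after degron depletion can depend on which auxin is in the agar. A line that reaches adulthood on K-NAA may arrest on IAA, although neither compound is stronger for every target. Fluorescence cannot identify these lines, possibly because the cells you see are not those responsible for arrest. Your positive control cannot identify them either. The main job is therefore to put every negative or weak line on IAA.

1. Assign each of those lines four separate treatments: 4 mM IAA, ethanol alone, 4 mM K-NAA and no additive. Diluting a 400 mM IAA stock in ethanol a hundredfold means that its control needs 1% ethanol.
2. Include the TIR1-only parent under all four to detect toxicity in your well format. Keep the positive control as a check on the plates.
3. Load enough wells to follow at least 100 synchronized larvae per treatment without exhausting their food.
4. Photograph them daily until day four, so that slow growers are not called arrested. Record the stage and percentage arrested, comparing each auxin with its own control.
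5. Examine adults at higher magnification, because the camera may pass a full-sized animal with abnormal gonads.
6. After two hours or longer on each auxin, confirm that GFP is lost from several tissues.

In the table, enter "required" for reproducible arrest on either compound with healthy controls. Your existing hits qualify once they meet that standard. Enter "no requirement detected" only where development is normal and depletion is verified on both. Mark normally growing lines "inconclusive" if GFP persists or cannot be measured, and list delays and gonad defects separately.

Confirm any negative central to your conclusions with a null allele, since undetectable protein may still function. How often the auxins disagree is unknown, so keep a column for each and see how they compare across your panel.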